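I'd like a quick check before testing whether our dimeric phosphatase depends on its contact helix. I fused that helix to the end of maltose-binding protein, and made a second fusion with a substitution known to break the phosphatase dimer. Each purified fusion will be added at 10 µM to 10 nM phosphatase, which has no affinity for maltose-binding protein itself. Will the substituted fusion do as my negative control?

Yes, use it. Point-mutant tails become misleading when they are attached to the protein they block, because the high local concentration can keep even a weak binder docked. That design calls for a scramble. Your helix sits on a separate carrier that does not bind the phosphatase, so it acts at its bulk concentration and nothing offsets the lost affinity.

Measure replicate initial rates with buffer, carrier alone, native fusion and mutant fusion, matching the added protein concentrations. Inhibition by the native fusion, with the mutant resembling carrier alone, supports a specific block.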